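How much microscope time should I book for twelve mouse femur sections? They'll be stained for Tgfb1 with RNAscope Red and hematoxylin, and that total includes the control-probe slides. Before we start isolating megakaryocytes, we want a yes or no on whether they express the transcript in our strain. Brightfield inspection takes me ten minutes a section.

That depends on whether one pass is enough, since you're looking for coloured specks in densely stained material. Dark surroundings can swallow weak signals and make real sources look empty. In marrow, this happens to the small cells, whose crowded nuclei hide red dots. Anyone wanting to call those cells negative has to image the fluorescent red product through a TRITC/Cy3 filter as well.

To mislead you, however, the hidden cells would have to enter into your conclusion. You're asking only whether megakaryocytes express Tgfb1. They are recognisable by shape and size, and their ample cytoplasm displays the dots plainly. You may well overlook many positive neighbours, but finding every one wouldn't change your answer.

Book two hours of brightfield plus setup time, and read the megakaryocytes against your controls.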